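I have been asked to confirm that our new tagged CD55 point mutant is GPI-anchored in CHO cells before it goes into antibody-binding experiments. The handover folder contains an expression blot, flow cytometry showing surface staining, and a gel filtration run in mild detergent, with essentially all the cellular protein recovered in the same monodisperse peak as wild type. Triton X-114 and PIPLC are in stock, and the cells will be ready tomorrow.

My first question is whether the detergent will be able to reach the lipid. With misfolded mutants that aggregate, some anchored protein can stay aqueous, probably because the anchor is buried. For one of those I would denature the lysate in 3 M guanidine first and remove the guanidine by phase separation before digesting.

The gel filtration settles that here. This mutant is fully recovered and runs like wild type, so there is no aggregated pool to hide an anchor. Guanidine would only add handling and a chance of inhibiting the enzyme. I will run the ordinary native assay.

1. I will lyse a 35-mm well for 30 minutes on ice in 400 µL of 2% Triton X-114 in PBS, pH 7.4, and clear it for 2 minutes at 16,000 × g and 4°C.
2. I will warm two equal aliquots at 37°C for 10 minutes and spin them unchilled for 10 minutes at 21,000 × g, saving the aqueous layers.
3. I will bring each detergent layer to 600 µL with 0.1% Triton X-114 in PBS and chill it until clear.
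4. One tube will get 8 U PIPLC and the other buffer, for 2.5 hours at room temperature.
5. After repeating the separation, I will add 30 µg carrier BSA per phase, precipitate with methanol/chloroform, boil in SDS sample buffer, and load matching proportions.

Entry into detergent will not be enough by itself, because a transmembrane protein would do the same. I will call the mutant anchored if PIPLC depletes that band. A weak aqueous gain will not worry me, as the cleaved form can stick poorly to PVDF. I will also reprobe for an endogenous anchored protein, and if neither shifts I will try fresh enzyme before reporting anything.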